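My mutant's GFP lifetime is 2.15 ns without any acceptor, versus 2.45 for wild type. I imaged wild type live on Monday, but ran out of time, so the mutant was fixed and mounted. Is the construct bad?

Probably not. Fixation and mounting can easily explain a 0.3 ns drop, largely because GFP's lifetime shortens in the higher refractive index of mounting medium.

Image both constructs live in one session, with the same medium, temperature and fitting settings. About ten cells each should settle it. If they agree within roughly 0.05 to 0.1 ns, carry on. If the mutant stays short, check whether it is dimmer, since autofluorescence can pull the fit down, then check its localization and sequence the plasmid. A mutation can shift GFP's lifetime even in a sound construct, so calculate any FRET against the mutant's own donor-only reference.

Next time you run short, fix everything, controls included, in 4% formaldehyde for 10 to 15 minutes and image in PBS without mountant.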